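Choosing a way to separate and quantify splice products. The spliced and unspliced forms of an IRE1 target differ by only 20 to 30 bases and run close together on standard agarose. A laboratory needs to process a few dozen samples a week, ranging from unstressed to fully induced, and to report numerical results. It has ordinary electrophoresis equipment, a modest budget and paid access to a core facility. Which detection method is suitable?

I would use RT-PCR with one fluorescent primer and send the products to the core for capillary fragment analysis. It separates the two forms completely, detects a small spliced fraction and gives peak areas directly. A few dozen samples fit on one weekly plate, usually for a few dollars each plus the initial cost of the labelled primer.

Design primers flanking the intron to give products of about 150 to 250 bases, and label one with 6-FAM after checking the core's dye set and size standard. Use DNase-treated RNA, and run a cycle series once to stay below plateau, typically at 25 to 30 cycles. A final extension of 20 to 30 minutes with Taq reduces split peaks from incomplete A addition. On the first plate, try dilutions from 1:10 to 1:100, because an off-scale major peak inflates the minor form's share. If no conditions keep both peaks linear, report background-corrected spliced copies from an RNA standard curve.

Otherwise, report spliced peak area divided by the sum of both areas. Include water, no-RT, unstressed and induced controls, and sequence each product once. With bZIP60, and possibly other targets, PCR can make a small spliced-size peak from unspliced template, mimicking basal splicing. Run genomic DNA replicates at similar template input, and correct each fraction f for their fraction b as (f − b) / (1 − b). Known mixtures of the two cloned forms, from about 1% to 90% spliced, will show your quantification limit and any bias towards the shorter product.

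If the fees or turnaround are a problem, use an 8 to 10% native polyacrylamide gel with a sensitive stain, and correct band intensities for length. A 3 to 4% high-resolution agarose gel with products of 100 to 150 bases is adequate for checking strong induction. Both are weaker at measuring basal splicing, and both can show a slower heteroduplex band containing one strand of each form, which complicates the calculation. Denaturing capillary runs avoid this.

Junction-specific qPCR is better if your unstressed samples fall below about 1% spliced and you need to compare them. It requires standard curves and a test against pure unspliced template to measure cross-priming.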